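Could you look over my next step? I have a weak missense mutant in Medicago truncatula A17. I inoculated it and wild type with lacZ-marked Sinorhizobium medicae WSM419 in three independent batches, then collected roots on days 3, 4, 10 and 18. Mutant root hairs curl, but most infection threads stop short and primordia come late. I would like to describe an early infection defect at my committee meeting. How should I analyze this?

Your reading is sound. An early delay deserves suspicion when a weak allele has been paired with a poorly matched rhizobium, such as 1021 on A17, because that combination can lag even while wild type runs to schedule. You used WSM419, which is highly compatible with this host, so go ahead with the ordinary comparison.

1. From the stained day 3 roots, calculate curls per plant, threads per plant and the fraction of threads that stop short. Score with the genotype labels hidden if you can.
2. For the remaining harvests, plot primordia, white nodules and pink nodules separately, so the committee can see whether the mutant catches up.
3. Compare genotypes at each date, with batch as a blocking factor. Threads on the same root are not independent replicates.
4. Show effect sizes with confidence intervals beside representative images.

If the numbers bear out your observations, say that the allele impairs infection thread progression and delays primordia with WSM419 under your growth conditions. That claim needs no further inoculations.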